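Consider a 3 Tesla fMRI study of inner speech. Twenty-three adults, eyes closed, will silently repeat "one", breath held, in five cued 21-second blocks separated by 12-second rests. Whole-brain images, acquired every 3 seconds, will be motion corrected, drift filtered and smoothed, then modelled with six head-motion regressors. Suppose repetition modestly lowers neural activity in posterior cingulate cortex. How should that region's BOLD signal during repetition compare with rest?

Lower neural activity would ordinarily reduce local blood flow and give a small BOLD decrease, roughly a few tenths of a percent. But BOLD also responds to blood gases, and here participants hold their breath for every 21-second repetition block and breathe during rest.

A hold that long raises arterial carbon dioxide by several mmHg, dilating cerebral vessels and increasing grey matter BOLD by roughly 1 to 3 percent. The well-perfused posterior cingulate shares in this response, which is several times the expected neural effect and opposite in direction.

The vascular rise is delayed, building through the later part of each hold and peaking around or after its end. Much of it will spill into the 12-second rest, so the fitted contrast depends on the lag. It may well be positive, but a late enough peak could produce an apparent deactivation that is also vascular.

The processing does not separate these effects. Motion regressors do not measure carbon dioxide, a drift filter that preserves the 33-second task cycle preserves the breathing cycle too, and averaging 23 people retains an effect they all share. The study needs normal breathing in both conditions, or matched breath holds without repetition.

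As designed, posterior cingulate BOLD should mainly show a delayed breath-hold rise that swamps the modest neural decrease, so repetition versus rest will not reveal that decrease reliably.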